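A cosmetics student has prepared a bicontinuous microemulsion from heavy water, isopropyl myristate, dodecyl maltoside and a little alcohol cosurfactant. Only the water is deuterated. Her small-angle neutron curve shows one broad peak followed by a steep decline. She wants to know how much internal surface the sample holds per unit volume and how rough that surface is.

The usual fit, I = Kq⁻⁴exp(−q²t²), assumes one blurred step in scattering length density, but hydrated maltose heads probably create a third level.

Represent their contribution by a film-like q⁻² term, giving I = K₀q⁻⁴(1 + cq²)exp(−q²t₀²), with true roughness t₀. For small cq², the bracket approximates exp(cq²), so the fit returns t² ≈ t₀² − c and still looks good. At larger q, the excess also raises K. Since S/V = πφ(1−φ)K/Q, the area rises too. Here Q = ∫q²I dq, and φ is oil's share of the oil-plus-water volume. This mechanism is untested, and examining it requires contrast variation.

She should therefore subtract an independently constrained background, fit provisionally, and plot q⁴exp(q²t²)I against q. Next she should obtain the period d from a Teubner–Strey peak fit and calculate (d/2)(S/V)/[φ(1−φ)]. Values well above 6–7 suggest inflated area.

A plateau permits reporting S/V and t as apparent, without taking small t to mean a sharp interface. If a shoulder survives plausible changes in background and t, she should withhold both and report d.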